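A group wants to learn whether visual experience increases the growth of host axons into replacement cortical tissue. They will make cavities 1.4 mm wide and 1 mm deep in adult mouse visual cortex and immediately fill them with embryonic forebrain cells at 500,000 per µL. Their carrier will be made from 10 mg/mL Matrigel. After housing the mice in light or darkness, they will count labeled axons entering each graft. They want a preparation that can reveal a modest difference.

Most people would first mix equal parts Matrigel and medium to guarantee a firm gel. To see what is actually needed, work backward from the count.

Axons enter where tissues touch, so entering axons ≈ contact area × crossings per unit area. The question concerns the second factor, and variation in the first can obscure it. The carrier must therefore give reproducible size and contact. Extra Matrigel can undermine both, with gaps and inconsistent grafts appearing even at 1:2 or 1:3.

The mixture need only set well enough to retain cells. One part Matrigel to four parts medium gives 10 × 1/5 = 2 mg/mL. This falls below the conventional 3-4 mg/mL but generally suffices, possibly because walls and packed cells provide support. Diluting to 1:5 tends to sacrifice size, although vascularization may benefit.

Thus, use cold 1:4 suspension, deliver π × 0.7² × 1 = 1.54 µL plus about 0.5 µL for absorption, and allow 10-30 minutes before sealing. Since outcomes vary across laboratories, verify contact, area and vessels at two weeks with 1:3, 1:4 and 1:5 before starting the housing experiment.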